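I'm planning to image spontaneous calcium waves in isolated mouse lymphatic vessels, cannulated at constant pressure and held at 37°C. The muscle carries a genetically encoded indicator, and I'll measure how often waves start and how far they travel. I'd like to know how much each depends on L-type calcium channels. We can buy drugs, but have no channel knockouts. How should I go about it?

**Best answer**

You'll be inferring a protein's job from what a drug takes away. That difference includes every process the drug disturbs, so a second contributor can pass for the first. People measuring autophagy, the cell's recycling system, count spots that build up under an inhibitor. With long exposure, counts can shift even in mutants that cannot do autophagy, possibly because the drug affects other things.

For you, the obvious tools are dihydropyridines, and the likeliest second target is the T-type channel. If it helps your waves and your drug inhibits it, you'll overrate L-type channels.

I can't say that this happens in lymphatics, but mouse renal pelvis is a warning. There, 1 µM isradipine removes detectable waves, perhaps partly by T-type block. The same dose of nicardipine leaves their frequency and travel intact, perhaps because Cav1.3, an L-type subtype, is comparatively insensitive. Either drug alone could mislead.

Test both, with TTA-A2 as a selective T-type comparison and a time-matched vehicle group. Use tenfold increments from 1 nM to 10 µM, with ten minutes' equilibration at each. Submicromolar suppression by both dihydropyridines would support L-type dependence. If they disagree, report sensitivity to each drug by name and leave the channel unresolved.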